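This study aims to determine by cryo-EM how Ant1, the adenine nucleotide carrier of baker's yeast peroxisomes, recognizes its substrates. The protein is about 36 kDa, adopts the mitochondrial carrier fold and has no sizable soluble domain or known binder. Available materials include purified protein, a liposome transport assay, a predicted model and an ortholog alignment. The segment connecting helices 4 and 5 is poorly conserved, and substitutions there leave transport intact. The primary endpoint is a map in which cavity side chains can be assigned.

Rigid attachment will govern the choice of fiducial. BRIL fusions can hinge even at well-designed junctions, so BRIL will be the fallback. We will first borrow the nanobody epitope of uncoupling protein 1, which shares the fold despite residing in another organelle.

1. We will superpose its nanobody complex on Ant1 and confirm that the helix 4–5 loops are similar in length.
2. We will exchange roughly 20 residues, crossing over where the backbones coincide, with helical register preserved and no linkers.
3. Nearby positions that support the loop or contact the nanobody will be changed to match the donor.
4. The nanobody will receive Fab-contacting framework residues from TC-Nb4 while retaining its antigen contacts.
5. The chimera, adapted nanobody, NabFab and anti-Fab elbow nanobody must coelute before freezing.

Because the advantage over BRIL rests on a single protein, full collection will require expression and transport comparable to wild type, together with detail in Ant1's own helices in pilot data. A sharp Fab will not suffice. The transplanted loop will be excluded from biological interpretation.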